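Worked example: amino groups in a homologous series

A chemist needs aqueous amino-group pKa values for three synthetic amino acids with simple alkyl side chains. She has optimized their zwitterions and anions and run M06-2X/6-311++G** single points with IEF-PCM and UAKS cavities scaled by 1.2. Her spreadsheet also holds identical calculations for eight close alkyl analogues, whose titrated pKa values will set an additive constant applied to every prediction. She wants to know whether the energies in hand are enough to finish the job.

They are, and she can keep IEF-PCM.

The choice of solvent model needs more thought when an amino acid pKa is taken directly from computed energies, with computed water and hydronium as the only reference. IEF-PCM with these cavities can then run about two units high. For such unfitted work, D-PCM with explicit compensation for electron density outside the cavity (`ICOMP=4`, with `G03Defaults` in Gaussian 09) is preferable, apparently because it removes much of that upward bias.

Here, however, measured analogues set an additive constant. Any shift shared by the series is absorbed into that constant and never reaches the predictions. Once an offset is fitted, IEF-PCM can do as well as D-PCM or better, so the ordinary procedure applies.

1. Confirm that each protonation state is represented by its lowest conformer in solution. Add the thermal correction computed at that geometry to its single-point free energy in solution.

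2. Treat water and hydronium in the same way, and calculate ΔG for HA + H2O → A⁻ + H3O⁺, where HA is the zwitterion.

3. Convert each result using raw pKa = ΔG/1.364 − 1.74, with ΔG in kcal/mol at 298 K and all species at 1 M.

4. For each analogue, subtract the raw value from the measured one. The mean of these differences is the offset.

5. Add the offset to the three new raw values. The functional, basis and cavity must be identical throughout, because the constant belongs to those settings.

6. Leave out each analogue in turn, refit the constant, and predict the omitted compound. Use the root-mean-square error of these predictions as a guide to the uncertainty.

She should report the results as calibrated IEF-PCM values. The constant applies to amino groups in this series, and carboxyls or ionizable side chains would need their own check against measurements.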